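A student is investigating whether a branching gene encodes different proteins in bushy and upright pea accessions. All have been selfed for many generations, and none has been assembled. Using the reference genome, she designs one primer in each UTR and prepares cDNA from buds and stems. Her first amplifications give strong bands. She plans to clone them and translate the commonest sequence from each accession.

**1. Why might her commonest sequence be misleading despite the selfing?**

A homozygous plant can have two copies of a first exon, both spliced to the same remaining exons. With different 5′ UTRs, those transcripts may amplify so unevenly that the primer determines which wins.

**2. Would sequencing more clones settle the matter?**

It would only improve detection. A form at amplicon frequency f requires ln(0.05)/ln(1−f) clones for a 95% chance of being seen, or 29 when f is 0.1. Those clones still come from the biased mixture. Estimating which transcript predominates requires 5′ RACE from a shared exon.

**3. How should she change her design?**

Every accession should get two separate reactions per tissue, sharing a reverse primer but using non-overlapping forward primers near the start codon and farther up the 5′ UTR. She should clone all sizes and compare roughly twelve clones from each reaction. If the primers disagree, or an alternative other than a splice variant recurs, she should sequence the genomic locus, including upstream DNA. She can then match transcripts to copies or alleles and translate every confirmed form.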